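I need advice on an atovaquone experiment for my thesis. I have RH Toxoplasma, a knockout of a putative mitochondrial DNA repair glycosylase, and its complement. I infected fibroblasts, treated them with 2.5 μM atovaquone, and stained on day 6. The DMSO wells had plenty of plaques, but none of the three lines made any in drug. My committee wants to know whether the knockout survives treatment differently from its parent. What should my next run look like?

Extend the treated incubation to about day 12, with atovaquone present throughout. A repair mutant can survive yet grow too slowly to clear a plaque by day 6, so your zeros may conceal a large difference. A brief pulse would answer another question, namely how well the lines recover after washout.

1. Seed about 500 tachyzoites per well on confluent fibroblasts. Prepare separate plates for DMSO, early fixation, late fixation and inspection.
2. Allow 4–5 hours for invasion without drug, then aspirate the medium and uninvaded parasites.
3. Add matched DMSO or atovaquone, ideally at 1.5, 2.5 and 3 μM. Leave it on, and keep the scoring plates undisturbed.
4. Inspect the spares at high magnification on days 5 and 7. Clusters of healthy vacuoles without clearing mean that survivors need longer.
5. Fix the early treated set on day 5. Fix the DMSO plates at days 5–7, before their plaques merge.
6. Fix the main treated plates for all three lines together at about day 12, keeping a spare well unfixed. This timing rests on one mutant lineage, so check on the spares that clusters have become countable plaques.
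7. Use methanol and crystal violet, and count under a stereomicroscope, including small plaques. For each line, percent survival is 100 × treated plaques / DMSO plaques. Report both fixation times.

Abundant plaques on day 5 suggest resistance, while plaques that appear only later suggest tolerance. To check for rare mutants, retest survivors from the unfixed well. High survival with the same delay argues for tolerance across the population.

Your complement may rescue only partly, because earlier mitochondrial DNA damage can persist. Run an unrelated drug, such as pyrimethamine, for the same extended period to check specificity. Finally, tell your committee that late plaques cannot separate slow replication from quiescence followed by regrowth as the drug decays.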